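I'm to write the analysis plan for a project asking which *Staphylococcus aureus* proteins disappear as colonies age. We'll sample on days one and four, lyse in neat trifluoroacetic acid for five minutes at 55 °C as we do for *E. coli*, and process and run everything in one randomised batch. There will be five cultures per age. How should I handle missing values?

Batch effects are the obvious worry, but a single randomised batch keeps them from lining up with age.

I'm less easy about assuming that a soak which opens a lightly protected cell will open a heavily protected one. Anything cut off by a barrier gives the same blank as something that isn't there. It reminds me of lipid-starved worms, where a free fatty acid can seem useless although its methyl ester rescues development, possibly just because the ester gets in.

For us, the wall may stand between acid and protein. That isn't proven, but in *S. aureus* this protocol can leave us with roughly a third of the peptides that beads would give. Many blanks would then come from preparation, and a modest decline could look like disappearance. If extraction also varies with age, which I can only suspect, imputing low values could manufacture changes.

So my analysis plan has to specify the lysis. I'll ask for 2 OD units in 500 µL of 2% SDS, heated at 95 °C for 10 minutes, then beaten with 0.1 mm silica for three 45-second cycles at 6.5 m/s, ahead of SP3 cleanup. Sterile plates and normal yields give no warning of this loss, so I'll check peptide identifications at both ages, with match-between-runs off, before setting any rule for missing values.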